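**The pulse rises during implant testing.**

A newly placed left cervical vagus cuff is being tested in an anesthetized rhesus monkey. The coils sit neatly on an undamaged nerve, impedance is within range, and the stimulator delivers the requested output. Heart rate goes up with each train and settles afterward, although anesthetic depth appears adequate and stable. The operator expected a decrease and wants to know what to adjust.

Stop stimulating and check whether the coils also hold the sympathetic trunk. In this species it can lie flush with the vagus or share its epineurium, so a tidy placement with good impedance may contain both. More current will not correct that.

1. Lift off the cuff and examine the whole exposed length under magnification. Treat an invisible trunk as possibly merged.
2. Separate the nerves. If they are joined, cautiously open their common sheath, despite the usual rule against it, and preserve the fascicles.
3. Reapply the contacts and finally the anchor, leaving the trunk clear of each.
4. Retest under propofol with unassisted breathing. Alternate at least 30 seconds of rest with 30 seconds of biphasic stimulation at 30 Hz and 100 µs per phase, raising the current from 0.2 mA. Briefer trains can miss the delayed response.

Success means that breathing repeatedly slows by more than a fifth, typically at 0.8–1.2 mA, while the pulse dips only slightly. The link to tachycardia rests on very little evidence, so confirm visually. Its disappearance does not guarantee purely vagal stimulation.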